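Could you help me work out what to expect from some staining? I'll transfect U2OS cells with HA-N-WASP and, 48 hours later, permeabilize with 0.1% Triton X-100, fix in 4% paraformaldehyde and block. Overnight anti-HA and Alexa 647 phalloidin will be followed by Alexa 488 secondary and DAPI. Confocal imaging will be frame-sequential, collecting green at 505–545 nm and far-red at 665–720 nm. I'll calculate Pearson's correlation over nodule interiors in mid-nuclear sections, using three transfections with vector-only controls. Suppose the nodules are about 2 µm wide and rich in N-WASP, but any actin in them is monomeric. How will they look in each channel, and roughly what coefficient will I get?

Phalloidin binds at the junction between neighbouring subunits in an actin filament. Monomers lack that site, so even a high concentration of monomeric actin gives essentially no stain. Anti-HA reports the tagged N-WASP whatever state the actin is in. Pearson's coefficient then asks whether, within your chosen region, pixels that are brighter in one channel are also brighter in the other.

With very bright nodules, it is natural to wonder whether green signal could leak into the far-red image and create a correlation. For that to happen, Alexa 488 would have to be excited during the far-red frame and emit appreciably beyond 665 nm. It absorbs essentially nothing from a red laser, its emission peaks near 520 nm, and sequential acquisition leaves the blue laser off during that frame. In the other direction, Alexa 647 emits effectively nothing at 505–545 nm. Bleed-through won't affect your result.

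**The nodules will be bright green bodies about 2 µm across, with no matching enrichment in far-red.** In that channel they should blend into the dim nucleoplasm, while stress fibres and the cortex stain strongly, confirming that the phalloidin worked. DAPI will outline the nucleus, possibly with dimmer patches where nodules displace chromatin. Vector-only cells should show normal phalloidin staining and only background green.

Within the nodule interiors, the far-red variation will be mostly noise, unrelated to the HA intensity, so **expect a Pearson's coefficient near zero**. Individual nodules will scatter to either side because each contains few independent pixels, but the mean for each transfection should lie roughly between −0.1 and +0.1. Nodules containing no actin at all would look the same, since this stain reports only filaments.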